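I would have read restored cutting by the enzyme PstI as proof that a DNA mismatch had been repaired. But PstI can nick one strand of an unrepaired site, and a repair nuclease's nearby nick in the other gives the same fragments.

My other reading concerned phage stocks. Two phages of similar density and shape can pass as one in gradients and micrographs, until sequencing separates them. Both readouts merge things with different origins.

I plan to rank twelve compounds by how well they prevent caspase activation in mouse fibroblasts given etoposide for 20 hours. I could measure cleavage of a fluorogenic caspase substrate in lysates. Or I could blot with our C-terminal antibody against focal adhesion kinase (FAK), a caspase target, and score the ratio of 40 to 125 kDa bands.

The ratio assumes a single source for one band, and any second source would inflate it. My counterpart to the unrepaired DNA and the unnoticed phage is FAK-related non-kinase (FRNK), a 40 kDa protein matching FAK's tail. I could discard a good caspase blocker because the band persists.

DNA damage induces FRNK transcription while FAK is lost separately, so these bands mimic cleavage even as caspases happen to be active. I'll use the substrate assay, with the caspase inhibitor QVD-OPh as a control. Before calling the band a fragment, I'll treat cells lacking FAK but retaining FRNK's transcription unit. If it appears there, it needs no parent.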